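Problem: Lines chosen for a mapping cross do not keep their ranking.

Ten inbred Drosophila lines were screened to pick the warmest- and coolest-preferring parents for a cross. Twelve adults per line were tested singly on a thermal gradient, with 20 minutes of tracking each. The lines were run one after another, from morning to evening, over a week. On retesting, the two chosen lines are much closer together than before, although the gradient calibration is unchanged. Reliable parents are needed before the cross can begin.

Likely cause: Long trials spread the screen across the day. Flies prefer warmer temperatures later in the light period, so the ranking partly reflects testing hour. Selected extremes also tend to move closer on retesting by chance.

Fix: Rescreen with three-minute trials. Individually tested flies have usually settled by then, so longer tracking mainly lengthens the queue.

1. Stabilize the 18–30°C gradient.
2. Release one fly, wait three minutes without disturbing it, and take a single temperature reading at its position.
3. Remove it and verify the gradient.
4. Rotate through the lines in shuffled order, using only a fixed two-hour mid-afternoon slot.

Allowing two minutes for handling, each slot holds 24 flies, so all 120 take five afternoons. Twenty-minute trials would need 24 afternoons. Choose parents from the new line means.

Check: The timing is only lightly tested, and only in wild-type flies. Compare candidate lines at 3, 10 and 20 minutes before crossing. A slow line may need longer, or may get trapped at the cold end and falsely appear to prefer it.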